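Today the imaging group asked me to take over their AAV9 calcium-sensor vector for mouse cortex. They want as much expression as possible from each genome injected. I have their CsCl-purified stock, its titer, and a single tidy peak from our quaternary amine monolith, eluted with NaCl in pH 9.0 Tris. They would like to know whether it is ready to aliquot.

Before saying yes, I notice that the recipe has no magnesium. That affects what this column can separate, beyond any effect on stability. AAV9, like AAV8, can contain full capsids with the acidic VP1-unique region turned outward. They follow ordinary full capsids through CsCl and could be hiding inside that tidy peak.

How much do I need? AAV8 resolves at 10 mM MgCl₂. For AAV9, 2 mM can suffice on a high-resolution monolith, but ours may behave differently. I will try small loads at 2, 5 and 10 mM, matching the level in both buffers and running each gradient to around 250 mM NaCl.

Whichever best separates a trailing peak becomes my preparative condition. I will leave that peak out and neutralize the pool immediately. An antibody against the VP1-unique region should bind the intact late particles, with capsids held at 60°C for 15 minutes as my positive control.

I cannot promise brighter neurons. Lower potency is tentative for AAV8 and unestablished for AAV9, so I will run genome-matched dose curves first.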